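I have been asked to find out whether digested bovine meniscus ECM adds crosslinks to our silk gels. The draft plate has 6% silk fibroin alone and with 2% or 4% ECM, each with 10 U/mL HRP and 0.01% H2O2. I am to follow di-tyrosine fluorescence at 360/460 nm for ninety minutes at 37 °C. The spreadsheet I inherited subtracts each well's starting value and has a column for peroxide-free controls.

That spreadsheet assumes the background holds still once the reaction starts. But ECM's own fluorescence can fall for roughly ten minutes after it meets HRP and peroxide, and further with more peroxide. My starting value precedes that loss, and my peroxide-free wells never undergo it. ECM would read too low, perhaps negative, while bright silk could conceal the loss in blends.

So I need wells of 2% and 4% ECM alone with both reagents, plus wells without HRP for drift. I will read just before and after dosing, then every two minutes.

For each concentration, I will find the time tmin when the averaged ECM trace is lowest. From there onward, E(t) = F(t) − F(tmin). I will report the drop, D = F(0) − F(tmin), separately. Crosslinking before tmin stays unresolved.

Silk and blends keep F(t) − F(0), giving S(t) and B(t). I will plot B(t) beside S(t) + E(t) without assuming they match, since an excess could mean either extra crosslinks or silk softening the dip. If adding D to a blend's plateau changes my answer, I will call the difference unresolved.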